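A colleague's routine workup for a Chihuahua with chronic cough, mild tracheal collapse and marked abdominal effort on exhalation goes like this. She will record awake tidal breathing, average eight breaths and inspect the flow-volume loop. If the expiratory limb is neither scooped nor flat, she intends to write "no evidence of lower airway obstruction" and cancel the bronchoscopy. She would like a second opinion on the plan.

The recording is worthwhile, but the rule for canceling would dismiss a dog with severe bronchomalacia. In patients like this one, that disease gives a brisk start to expiration and a drawn-out, low-flow finish, with no scoop or flattening. The finish contributes so little volume that the loop nearly conceals it. The loop's clue is a raised ratio of peak expiratory to peak inspiratory flow.

She should display the same eight breaths against time. For each, she should time the stretch between flow falling below 25% of its expiratory peak and end expiration, then divide by the full expiratory time. An affected dog gives about three quarters, and a healthy dog very little. She should also plot volume falling from tidal volume to zero, and report the area beneath it as a percentage of tidal volume times expiratory time. Reasonable, though unvalidated, flags are a fraction over 0.14 or an area at or below 31%.

She should replace the proposed sentence with those two values and keep the bronchoscopy appointment.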